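Dear colleague,

Whatever we add to watch a living process may also push it. Microbiologists follow metal export by flooding isotope-loaded bacteria with unlabelled metal. Near the dose that inhibits growth, this chase can slow the loss of label, possibly by inhibiting the cells or diluting the tracer inside them.

Prion researchers track yeast protein aggregates with a tagged fragment. Even at native expression, it can erase a mutation's effect on aggregate size, possibly by attracting the chaperones that break aggregates apart. In both fields, the measuring tool changes the answer.

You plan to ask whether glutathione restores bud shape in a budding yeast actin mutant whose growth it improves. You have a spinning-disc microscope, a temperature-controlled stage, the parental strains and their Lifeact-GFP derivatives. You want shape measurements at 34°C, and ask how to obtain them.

Lifeact would touch your working structure as the fragment touches the aggregates. In fission yeast it can apparently correct mutant shape in part, so I suspect your controls could start half mended and glutathione look useless. A chase can simply be weakened, but the fragment shows that modest expression guarantees nothing.

Begin with calcofluor-stained parental cells. Then compare wild type and mutant, tagged and untagged, each with and without glutathione, before believing any negative. If the tag alters shape or response, drop it and stain actin with phalloidin. Finally, delete a glutathione-degrading enzyme, including untreated double mutants. Rescue that emerges or strengthens would suggest that the intact molecule acts, beyond merely feeding the cells.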